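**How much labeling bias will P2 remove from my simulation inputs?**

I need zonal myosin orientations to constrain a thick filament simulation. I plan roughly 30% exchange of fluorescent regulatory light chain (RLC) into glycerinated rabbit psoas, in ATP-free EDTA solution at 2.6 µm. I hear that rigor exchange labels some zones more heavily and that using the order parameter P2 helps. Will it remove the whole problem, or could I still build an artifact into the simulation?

It removes most of the problem, though I can't give you a percentage. P2 is independent of overall brightness, and its profile is largely insensitive to this uneven labeling for both RLC and troponin C. Brightness would be a poor input, because your protocol makes RLC brightest in the P-zone, near the filament's center, and troponin C brightest in the I-band. Results are mixed across labs, so verify the pattern in your samples.

Two limits remain. P2 tells you only about molecules carrying a probe, and optical blur mixes zones, with more heavily labeled ones contributing more. Fitting with your measured blur addresses the second limit.

First, log sarcomere length during exchange and measure your point spread function (PSF). At around 500 nm wide, it will merge the two P-zones and make the filament tips look dim even with uniform labeling.

Next, image with excitation and emission each set parallel and perpendicular to the fiber. Use the four images to obtain total intensity and P2 = (3⟨cos²θ⟩ − 1)/2, where θ is measured between the probe and the filament axis.

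Then test total intensity against uniformly labeled filaments convolved with your PSF. A match justifies a constant label density, ρ. A mismatch calls for a fitted density in each zone, which gives you the direction and size of the bias.

Finally, fit zonal orientations. A workable model is observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution. Include nonspecific binding, treating 10% as a starting guess. If you needed zonal densities, repeat the fit with constant density to see how much that choice moves your inputs. Expect the sarcomere average to resemble whole-fiber P2, but don't take that as validation of the zones.

Constrain your simulation with the zonal P2 values that hold under both density models.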